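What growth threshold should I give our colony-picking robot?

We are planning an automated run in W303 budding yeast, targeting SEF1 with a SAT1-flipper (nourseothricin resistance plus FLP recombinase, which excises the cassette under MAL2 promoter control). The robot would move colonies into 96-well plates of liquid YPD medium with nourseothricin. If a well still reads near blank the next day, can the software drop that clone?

No. Correct W303 clones with that cassette at SEF1 grow badly in liquid nourseothricin medium, yet grow on agar containing the drug. Have the robot pin onto YPD agar with 10 or 75 µg/mL nourseothricin, using a dose that stops untransformed cells, and call clones by PCR.

To find out whether wells are usable, seed a verified clone and its parent equally into YPD with 0, 10 and 75 µg/mL drug, alongside matching agar streaks. Read the wells next day and the agar after two to three days. Use liquid selection only where the clone grows well and the parent doesn't.

The poster replies: "How far can I trust the agar route? What if the wells fail and pinned spots give too few cells?"

Agar works for selecting and propagating this construct. For more cells, first try scraping larger selective patches, though that yield is unproven. If it falls short, plate equal volumes of a diluted drug-free culture with and without drug. With similar counts, use short drug-free cultures. With far fewer colonies on drug, stay with agar and pour more plates.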